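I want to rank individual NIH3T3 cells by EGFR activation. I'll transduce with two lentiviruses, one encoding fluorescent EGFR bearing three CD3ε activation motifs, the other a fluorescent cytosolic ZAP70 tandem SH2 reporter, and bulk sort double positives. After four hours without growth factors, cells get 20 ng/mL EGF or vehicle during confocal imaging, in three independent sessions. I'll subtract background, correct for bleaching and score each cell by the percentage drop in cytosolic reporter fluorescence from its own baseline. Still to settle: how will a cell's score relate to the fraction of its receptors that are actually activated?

The score will not reliably rank cells by the fraction of receptors activated, because it also depends strongly on each cell's receptor-to-reporter ratio.

The percentage drop is roughly the number of reporter molecules recruited divided by the number initially in the cytosol. While reporter is in excess, this scales with activated fraction multiplied by receptor abundance, divided by reporter abundance. Two independent lentiviruses followed by bulk sorting can easily leave severalfold to tenfold variation in each protein. Two cells that both activate half their receptors could therefore show drops of roughly 10% and 50% from expression alone. Where reporter is scarce, clearance saturates and hides real differences.

Baseline normalisation, bleaching correction and vehicle controls do not remove this dependence, and extra sessions will reproduce it.

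I should measure both fluorescent proteins in each cell before stimulation, plot score against their ratio, and compare only cells with similar expression in the unsaturated range. Narrow sorting gates or a single 2A-linked construct would reduce the spread. Uncorrected, the ranking may largely reflect expression.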